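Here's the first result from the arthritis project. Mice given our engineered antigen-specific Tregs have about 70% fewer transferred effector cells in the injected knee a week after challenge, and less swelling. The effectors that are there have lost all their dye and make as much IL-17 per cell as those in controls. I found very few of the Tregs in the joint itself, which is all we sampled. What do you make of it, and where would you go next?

This looks like real protection, and my best guess is that the Tregs act in the draining node, reducing how many effectors are produced or released. The knee can't show that by itself. Inflamed tissue mainly recruits highly divided, differentiated cells, so those that arrive can be dye-negative and make normal IL-17 even when suppression upstream is strong.

The next possibility is that effectors expand normally but enter or survive in the joint poorly. Local Treg action also remains open, because they may have been there earlier, or been poorly recovered from the synovium.

I would repeat with harvests on days 3, 4, 5 and 7, using five or six mice per group at each. Consecutive days matter because Tregs may hold divided effectors in the node while control cells leave, so one early harvest can show more cells and greater dye dilution despite suppression. Take popliteal and inguinal nodes, a nondraining node, blood, spleen and digested synovium. Compare no Tregs, your engineered Tregs and equal numbers of Tregs carrying an irrelevant receptor, which tests whether specificity matters. Get bead-based counts of both transferred populations, along with effector dye profiles and IL-17. Identify Tregs by a congenic or construct marker, then stain Foxp3, so that cells losing it aren't missed.

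Read the sites and days together. Fewer divisions and fewer effectors across sites would indicate suppressed priming. Normal division with low numbers everywhere would suggest poor survival. Accumulation in the node with fewer in blood and spleen would favor retention, which can accompany reduced division, while normal node and blood numbers with a deficit only in the knee would point to recruitment or local survival. Before the repeat, put some spleen cells through your joint digestion to check that the enzymes spare your identifying markers.

After that, give the Tregs once swelling is established. This is the more important therapeutic test, because cells that mainly block priming may prevent arthritis without treating it. If they fail, compare intravenous with intra-articular delivery. Rescue by local injection would make homing the next thing to engineer.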